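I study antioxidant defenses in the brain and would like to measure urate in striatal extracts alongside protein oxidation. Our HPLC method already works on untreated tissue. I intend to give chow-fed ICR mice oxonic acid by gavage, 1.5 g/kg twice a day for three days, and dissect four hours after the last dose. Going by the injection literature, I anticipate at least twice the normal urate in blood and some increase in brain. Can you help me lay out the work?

Your first job is to establish that urate rises at all. Injection results do not predict this oral regimen, which can leave even plasma at control levels at your dissection time. Uricase seems to be only partly blocked.

1. Run a pilot with saline, oxonic acid, inosine at 1.5 g/kg per dose, and both compounds together. Collect at approximately one, two, four and eight hours to catch any early peak. The evidence is sparse and inconsistent between labs, so let these measurements decide your regimen.

2. Expect a modest plasma level from the combination, around 120 µM. Begin with standards reaching 300 µM, and make sure control samples are quantifiable.

3. Measure striatal urate too, because plasma can rise while tissue stays unchanged.

4. Consider oral potassium oxonate alone, 250 mg/kg daily for seven days, as a fallback. It can increase serum urate in Kunming mice, but needs its own time course and checks for kidney injury.

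5. Interpret oxidation only after confirming a striatal increase. Compare the combination with oxonic acid alone, and examine the inosine group for independent effects.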